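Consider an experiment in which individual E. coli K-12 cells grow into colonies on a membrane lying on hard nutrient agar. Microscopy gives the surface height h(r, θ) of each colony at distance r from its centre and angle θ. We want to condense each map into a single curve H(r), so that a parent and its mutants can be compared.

Define H(r) = (1/2π) ∫ h(r, θ) dθ over a full turn. This represents a true cross-section only if height is independent of angle. Growth from a stationary founder favours no direction. However, flagellated cells can wander across the membrane even above 1.5% agar, making the edge distance vary with angle. The integral then mixes colony with bare membrane, differently in every replicate. Therefore remove the wandering: derive all strains from a ΔfliC parent, keeping adhesins intact. The benefit is unquantified, so verify at 24 hours that profiles agree across angles.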